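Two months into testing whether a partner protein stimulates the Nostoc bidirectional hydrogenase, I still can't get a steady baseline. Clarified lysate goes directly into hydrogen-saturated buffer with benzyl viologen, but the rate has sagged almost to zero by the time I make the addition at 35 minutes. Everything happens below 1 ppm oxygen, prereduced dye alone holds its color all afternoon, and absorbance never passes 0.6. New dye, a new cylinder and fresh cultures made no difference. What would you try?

I'd desalt the lysate anaerobically and add reduced glutathione before it goes into the assay. Your dye control clears the buffer and cuvette, but it leaves out the lysate, which probably carries electron acceptors and the enzymes to pass electrons to them from reduced viologen. The trace would then flatten as reoxidation catches up, even with healthy hydrogenase. Nitrate carried over from BG-11 is one candidate, and fresh cultures would bring it along every time.

Wash the cells twice in nitrate-free buffer, then run 2.5 mL of lysate through a PD-10 equilibrated with anoxic buffer and collect 3.5 mL. Add the glutathione to 2.5 mM from a fresh stock, since the oxidized form inhibits. Desalted extract can still fade, and the thiol can sustain it for hours, probably by helping keep the enzyme reduced. That isn't certain for Nostoc, so compare untreated, desalted and desalted plus glutathione portions, with a glutathione-only blank.

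Repeat your prereduced dye control under argon, with no excess dithionite, adding untreated lysate to one cuvette and the same amount of desalted protein to another. If only the untreated sample bleaches it, you have found an electron sink and removed it. If both do, repeat in darkness and spin out the membranes at 100,000 g for an hour, since illuminated thylakoids can make oxygen inside the cuvette. Check that activity stays in the supernatant.

If neither bleaches and the rate still sags, suspect enzyme inactivation or an accumulating inhibitor. Add fresh lysate to a stalled reaction. A full second burst suggests that the first dose died, so try 2.5 mM glutathione in the assay mix too, 10% glycerol, 1 mg/mL BSA and a lower temperature. Little response suggests an inhibitor, for which an ammonium sulfate cut or anion exchange step is the fallback if desalting isn't enough.

I'd also stop making the addition at 35 minutes. Preincubate matched aliquots for five to ten minutes under hydrogen with the partner, its exact storage buffer or an unrelated protein, then start with dye and compare the steepest slopes after any lag. Keep thiols equal throughout, since DTT carried in with the partner could mimic stimulation. Include partner without lysate, and work where rate is proportional to lysate added.

Bear in mind that benzyl viologen can bypass the electron transfer route your partner might affect. Before accepting a negative result, try NAD+ reduction at 340 nm with about 1 mM NAD+, or hydrogen evolution driven by NADH or reduced ferredoxin.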